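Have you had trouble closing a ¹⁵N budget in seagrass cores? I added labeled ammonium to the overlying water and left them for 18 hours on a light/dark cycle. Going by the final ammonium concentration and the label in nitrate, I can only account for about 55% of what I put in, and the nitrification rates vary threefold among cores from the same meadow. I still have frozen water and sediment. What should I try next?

Recovering only 55% from those two pools is unsurprising in seagrass cores. The rest is most likely in leaves, epiphytes and surface microalgae, which take up ammonium quickly. I would work in this order:

- Measure total N and ¹⁵N in surface sediment and any plant tissue, including roots picked from the frozen sediment. Dry at 60 °C, grind, and scale excess ¹⁵N to each pool's mass.
- Measure ammonium ¹⁵N in the water, because mineralization replaces labeled ammonium with unlabeled, so concentration cannot tell you how much tracer remains.
- Extract a separate portion of wet sediment with 2 M KCl for an hour to recover porewater and adsorbed label, without counting it again in the bulk sediment.

Any remaining gap may be discarded leaves or N₂ from coupled nitrification and denitrification, which ordinary frozen samples cannot recover.

Threefold variation is plausible given patchy roots and burrows. Some may also come from unequal label dilution, since cores with faster ammonium turnover look slower if you use the initial enrichment. Recalculate using each core's ammonium enrichment averaged over the incubation, and treat the rates as minimums, since nitrate consumed in the sediment is missed.

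Next time, run separate light and dark incubations of 4 to 6 hours, with at least five sealed, stirred cores each, ending early if oxygen falls by about 20%. Collect water for ¹⁵N₂ in gastight vials with zinc chloride, and keep all plants, plus an unlabeled core for backgrounds.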